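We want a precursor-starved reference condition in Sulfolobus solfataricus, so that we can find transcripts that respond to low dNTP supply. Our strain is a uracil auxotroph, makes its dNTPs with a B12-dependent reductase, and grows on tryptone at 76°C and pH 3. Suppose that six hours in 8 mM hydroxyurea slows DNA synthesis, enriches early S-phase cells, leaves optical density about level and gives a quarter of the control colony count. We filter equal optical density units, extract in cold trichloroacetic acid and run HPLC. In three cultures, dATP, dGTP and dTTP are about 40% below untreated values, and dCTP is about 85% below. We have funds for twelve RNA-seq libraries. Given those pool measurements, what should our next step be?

All four dNTPs are down, DNA synthesis has slowed, and cells have gathered in early S phase. That fits precursor starvation. But colony counts have fallen by three quarters while optical density has held, and optical density is what you used to match the samples.

Filtration and acid extraction can lose nucleotides, but both groups were handled alike, and three cultures make chance an unlikely explanation. Uracil auxotrophy alone should not lower the pools when both groups have the same medium, and simple uracil shortage ought to hit dTTP hard as well.

Now think about the hydroxyurea. Its familiar action is to quench the tyrosyl radical of a different class of reductase, which your B12-dependent enzyme does not use. Inhibition remains possible, but we cannot assume it. Six hours in hot acid can also break the drug down into reactive products, including hydroxylamine, that could injure proteins and DNA.

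An injured cell at pH 3 can lose its proton gradient, its energy supply and its small molecules while still scattering light. If roughly 40% of your cells had emptied, three of your four measurements would be explained without any living cell being short of those precursors. The deeper fall in dCTP needs something more, but it could reflect loss of cytosine nucleotides generally. Sequencing would struggle to separate these effects, since both poisoning and starvation can induce stress and repair genes.

Ribonucleotides offer a way to tell. A selective block in dNTP production should leave them roughly steady or raised, whereas leakage or metabolic collapse should pull them down too.

Hold the libraries and quantify ATP, GTP, CTP and UTP in the same extracts, using the existing traces if they resolve those peaks. Proceed with this condition only if the ribonucleotides are largely preserved while the dNTPs fall. I suspect general injury explains a good part of the decline, though that is unproven, and I am quite sure this comparison should come before spending your budget.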